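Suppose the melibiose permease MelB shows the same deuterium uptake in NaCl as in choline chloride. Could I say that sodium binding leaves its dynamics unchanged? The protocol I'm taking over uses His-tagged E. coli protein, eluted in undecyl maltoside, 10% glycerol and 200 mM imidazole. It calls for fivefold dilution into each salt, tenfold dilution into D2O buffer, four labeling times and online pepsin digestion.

I'd be reading a zero from two samples that both still contain an eluting agent. It's tempting to ignore whatever is on both sides, but a substance can act on one form of a protein alone. Its effect then adds to the real difference, and if their signs are opposite, the total can be nothing.

Here imidazole would be at 40 mM while the protein equilibrates and 4 mM while it labels. If sodium protected a segment, and imidazole raised exchange there only in the sodium-bound form, I'd dismiss a real response. That's conjecture for MelB. What is known concerns the serotonin transporter in detergent, where imidazole boosts uptake in K+ and leaves it essentially alone in Na+. This is unexplained, so it doesn't tell me which MelB state, if either, is susceptible.

It does tell me that evenly shared carryover can bias a comparison. A flat result would mean only that I detected no difference with imidazole present. For a stronger claim, I'll dialyze portions into the two salts, keeping detergent and lipids the same, and make sure that they still bind sugar. Each will then be labeled with and without imidazole, returned at 40 and then 4 mM with pH matched. If a difference emerges on removal and disappears on add-back, imidazole was masking it. If the clean pair also agrees, I can report no sodium effect within my replicate error.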